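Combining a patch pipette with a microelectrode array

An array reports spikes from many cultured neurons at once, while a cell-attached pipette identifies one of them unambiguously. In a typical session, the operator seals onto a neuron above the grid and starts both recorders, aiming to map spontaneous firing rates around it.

A map made straight away may show a false hotspot around the pipette. Sealing mechanically evokes a calcium wave that can travel hundreds of micrometers, leaving responsive neurons more excitable for minutes. This happens even with bath solution in the tip, and without altering input resistance.

Start counting on both instruments 10 minutes after the latest seal, or 5 at the earliest, and begin timing again after any new approach. Since recovery is only coarsely characterized, check that nearby electrodes show steady rates from minute to minute.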